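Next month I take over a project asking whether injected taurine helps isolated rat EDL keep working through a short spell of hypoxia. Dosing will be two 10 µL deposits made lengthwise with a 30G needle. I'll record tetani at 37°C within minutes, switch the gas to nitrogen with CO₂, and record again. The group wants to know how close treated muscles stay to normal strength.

The natural first move is to set each muscle's starting force to 100% and plot what remains. That would mislead us about normal strength. By my first recording, the injection procedure will already have taken away about 30% of maximal specific force, as it does even without fluid. Untreated and saline-injected muscles keep similar fractions through acute hypoxia, so their normalized curves would overlap and hide the gap. If each kept half, for instance, the injected one would really be at 0.7 × 0.5 = 0.35 of intact starting force.

I therefore need two plots, one of absolute specific force and one of the fraction of post-injection baseline. I'll stimulate at 150 Hz, where the deficit shows clearly.

Alongside taurine I'll run untreated, dry-needle and saline muscles on the same clock, keeping my passes and grip constant. That separates the procedure's share from the fluid's. I'll size the experiment for a baseline 30% below our usual one, and call taurine protective only if it outperforms injected saline after hypoxia.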